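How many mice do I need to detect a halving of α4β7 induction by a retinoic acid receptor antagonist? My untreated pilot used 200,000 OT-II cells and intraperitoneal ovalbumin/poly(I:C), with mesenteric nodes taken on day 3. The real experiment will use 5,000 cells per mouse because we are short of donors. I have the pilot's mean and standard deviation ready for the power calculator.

Get a new baseline first, or you risk too few mice. Although competition for priming suggests otherwise, transferring 50,000–200,000 OT-II cells raises the day 3 nodal α4β7+ fraction above what 5,000 gives. The excess vanishes by day 5, and CXCR5+ frequency and relative egress do not detectably shift.

The evidence is narrow, so measure your own offset. Run 5,000, 50,000 and 200,000 cells on both days, and calculate high minus low with confidence intervals. Then give the calculator the day 3 mean and standard deviation from the 5,000-cell group.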